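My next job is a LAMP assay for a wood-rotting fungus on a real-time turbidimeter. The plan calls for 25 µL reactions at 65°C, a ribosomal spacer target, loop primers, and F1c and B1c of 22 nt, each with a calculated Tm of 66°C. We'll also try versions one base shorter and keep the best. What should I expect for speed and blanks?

All the candidates cluster around one rule, which treats a fold within a molecule like a meeting between two. The halves of a fold cannot drift apart in solution, so they probably stay paired at lengths the calculator would reject. Sequence beyond that need may mainly offer opportunities for wrong pairing.

Here the folds are made by F1c and B1c, which sit on the longest and most concentrated primers in the tube. I expect amplification, perhaps with some blanks clouding late, and irregular differences between versions. I might easily call the winner optimised when I had never entered the useful range. I can't predict the size of any gain, particularly in a turbidity mix, since the evidence for shorter stems comes from a narrow set of conditions.

Still, LAMP at this temperature often becomes quicker or cleaner with stems of about 12-17 nt, so that is where I'll spend the screen. I'll cut F1c and B1c together at their 5′ ends to roughly 17 nt (57°C), 15-16 nt (52°C), 14 nt (47°C) and 12 nt (40°C). F2, B2 and the other primers stay as drawn. After 90 minutes with replicate positives and blanks, I'll sort the pairs by their worst blank and use speed to choose within the cleanest group.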